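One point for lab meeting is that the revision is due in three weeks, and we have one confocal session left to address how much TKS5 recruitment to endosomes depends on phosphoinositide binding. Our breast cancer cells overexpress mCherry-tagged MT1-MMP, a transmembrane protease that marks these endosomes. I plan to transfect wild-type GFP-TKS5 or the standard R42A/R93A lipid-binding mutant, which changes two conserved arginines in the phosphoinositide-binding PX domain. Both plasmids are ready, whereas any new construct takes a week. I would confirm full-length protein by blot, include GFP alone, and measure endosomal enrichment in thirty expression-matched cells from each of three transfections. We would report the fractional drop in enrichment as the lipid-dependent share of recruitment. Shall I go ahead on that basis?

Reading the drop as the lipid-dependent share requires a mutant that loses lipid binding and nothing else. Degradation or unequal expression could break that logic, but your blot and matched cells cover both, and GFP alone accounts for background enrichment.

The harder question is what else those arginines do here. A lipid-binding assay can establish that the mutant loses its lipid ligand, but it says nothing about protein partners. Your endosomes are loaded with overexpressed MT1-MMP, whose cytoplasmic tail faces TKS5, so the marker could itself be part of the docking site. From background knowledge, PX domains can bind proteins as well as lipids, and TKS5 works closely with MT1-MMP. If the substitutions disturb such a contact, directly or by loosening the fold, you would lose both routes and credit everything to lipid. The blot would look normal. I cannot tell whether this happens, but none of your controls would reveal it.

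Would a second PX mutant help? It costs a week and carries the same ambiguity. Removing the lipid while leaving TKS5 intact is more informative and needs no cloning. The main endosomal phosphoinositide is PI3P, which this domain is known to bind, and a VPS34 inhibitor such as SAR405 should deplete it within about thirty minutes, limiting the time for trafficking to change.

If inhibition lowers wild-type enrichment to the mutant level and leaves the mutant unchanged, the lipid interpretation is well supported. If wild type stays on depleted endosomes while the mutant falls off, the mutation removes something beyond PI3P binding, either a protein contact or binding to another lipid such as PI(3,4)P2.

I am fairly confident that the mutant alone cannot support your proposed number. Use the session to image both constructs with vehicle or brief VPS34 inhibition, fixed beforehand, and confirm depletion by loss of endosomal EEA1 staining in far red. Report the inhibitor-induced drop in wild type as the PI3P-dependent component in these overexpressing cells, and describe the mutant result as sensitivity to the PX mutation.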